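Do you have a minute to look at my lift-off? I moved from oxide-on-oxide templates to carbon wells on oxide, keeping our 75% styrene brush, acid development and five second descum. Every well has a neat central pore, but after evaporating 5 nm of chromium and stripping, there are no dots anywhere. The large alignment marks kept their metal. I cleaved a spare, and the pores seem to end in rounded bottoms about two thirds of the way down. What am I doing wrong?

Your pores almost certainly stop on a polystyrene plug, so the chromium lands on polymer and leaves with it. Acid won't remove PS, and five seconds of descum is unlikely to clear a third of the film. The surviving marks suggest that metal adhesion is fine. These are the causes I'd consider, likeliest first.

1. The walls and floor now favor different blocks. A styrene-rich brush can make carbon PS-wetting while leaving oxide PMMA-wetting. The floor then takes its own PMMA layer, the attached PS piles up above it, and the cylinder ends on that PS. Making the floor neutral or PS-wetting may shrink the plug, so try a longer graft. Less styrene could make it worse.

2. The floor is contaminated. Leftover carbon or etch residue can change how the brush grafts. Add a little overetch to the carbon opening and a brief oxygen clean just before grafting, watching the well diameter.

3. The fill has changed. Deeper wells or a different pattern density can give a thicker film that the cylinder doesn't span. Try coatings about 20% and 40% thinner.

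To check the first, anneal lamellar PS-b-PMMA, 1.25 periods thick, on brushed blanket carbon and oxide. Islands on carbon mean PS-wetting, and holes on oxide mean PMMA-wetting. Include bare oxide as a PMMA-wetting reference. For the others, run a cleaned and an uncleaned chip at your usual fill, plus a thinner coating, and cleave them. If cleaning alone brings the pores down, it was contamination.

For dots on the next run, you may only need a longer descum. Measure the plug and your blanket PS etch rate, then try 1, 1.5 and 2 times the calculated clearing time in low-pressure, directional oxygen RIE, since etching is slower inside pores. The top erodes too, so check that at least 15 to 20 nm of mask remains, and expect wider dots. If too little survives, alumina infiltration of the PMMA is an option, but it reverses the tone, so I'd fix the wetting instead.

Evaporate at normal incidence, and check the result by AFM, since 5 nm chromium dots can be faint in SEM.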